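Yeast inhibition assays are meant to measure the antifungal strength of substances such as lactoferrin, a protein from milk. However, products with similar iron-binding capacity can differ roughly tenfold in potency, probably because some contain highly active fragments.

An empty plasmid is meant to provide an inert control in mouse tumour experiments. It can nevertheless delay growth after passing an endotoxin test, probably because other bacterial material stimulates immunity. In each case, the accepted specification leaves out something that production puts in.

**Worked case**

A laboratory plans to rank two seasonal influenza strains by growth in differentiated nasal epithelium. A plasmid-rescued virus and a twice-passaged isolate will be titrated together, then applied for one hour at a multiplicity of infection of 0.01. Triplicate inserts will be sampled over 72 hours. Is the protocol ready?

Again, one specification is being trusted to equalise products of different processes, whose unmeasured contents may drive the result. Infectious titre corresponds to iron binding or the endotoxin test. What it omits is defective particles, the probable reason that a passaged stock can make its strain seem inferior.

The dose at which this matters cannot be deduced from the analogies. Limited evidence shows that a deficit can appear at 0.01 and 0.1 while being absent at 0.001. The protocol should therefore include all three doses, in triplicate within one culture batch, with 0.001 specified in advance as primary. Test log titres for a strain-by-dose interaction, accounting for repeated sampling, and regard a disadvantage found only at higher doses as a probable artifact of the stock.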